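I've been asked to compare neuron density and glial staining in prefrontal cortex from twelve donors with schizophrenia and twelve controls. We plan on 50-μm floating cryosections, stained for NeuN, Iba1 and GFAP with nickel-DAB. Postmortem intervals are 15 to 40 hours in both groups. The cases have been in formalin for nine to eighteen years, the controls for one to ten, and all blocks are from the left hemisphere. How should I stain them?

Everyone will ask about postmortem decay, but the intervals are alike in both groups. What bothers me is that a neuron counts only if an antibody reaches one site on one protein, in samples that have been crosslinking for unequal times.

Anything that covers a site makes its owner look scarce, most of all in the samples where it is best covered. The immune receptor Siglec-1 grips sugars on its own cell, and one antibody consequently undercounts it while another barely notices.

Formalin probably does something comparable to NeuN, although that's unproven. My cases would lose more signal, and I could report neuronal loss that never happened.

Which antibody copes has to be learned from old tissue, since being monoclonal guarantees nothing. Abcam's rabbit monoclonal ab177487 works at one year but can show almost no neurons from five onward, whereas its mouse monoclonal ab104224 can still stain at twenty. Labs' results are mixed, so I'll pilot ab104224 on my oldest and newest blocks. I'll heat sections in pH 6.0 citrate in a boiling bath for 20 minutes, then incubate at 1:5,000 for 18 hours at room temperature. Nuclei should appear throughout the gray matter.

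Even then, NeuN, Iba1 and Nissl tend to fade with fixation while GFAP can rise, so one correction won't serve. I'll match donors on fixation years where possible, and otherwise include duration as a covariate for each stain.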